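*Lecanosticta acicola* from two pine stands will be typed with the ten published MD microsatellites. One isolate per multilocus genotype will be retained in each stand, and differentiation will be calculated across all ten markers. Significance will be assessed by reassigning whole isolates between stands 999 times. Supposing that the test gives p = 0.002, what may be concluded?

Model answer: A locally abundant clone could exaggerate the difference, but each genotype is counted only once per stand. A subtler matter is that some variables duplicate others, because MD11 lies within MD1 and MD6 overlaps MD10. Such dependence produces false significance when it exists in the observed data but is broken in the randomised data. This is the danger in the r̄d test of random mating, which shuffles markers one by one and so can mistake overlap for clonality.

Here the unit being moved is the whole isolate. Its ten alleles stay together, so the overlaps are represented in every permutation exactly as in the observations, and the p-value is valid.

The ten-marker test can be read in the ordinary way, as good evidence that the two stands differ in allele frequencies at these markers.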